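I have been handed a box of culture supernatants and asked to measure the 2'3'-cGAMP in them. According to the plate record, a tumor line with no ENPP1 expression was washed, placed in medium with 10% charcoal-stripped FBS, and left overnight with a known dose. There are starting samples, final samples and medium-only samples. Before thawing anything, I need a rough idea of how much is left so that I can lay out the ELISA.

Charcoal-stripped FBS can lack the cGAMP-destroying activity of normal FBS. I would have guessed that an enzyme survives a treatment meant for small molecules, but retained protein does not prove retained activity. With no ENPP1 from the cells either, I should expect most of the dose to remain. I will therefore dilute final and starting samples alike, by input concentration divided by curve midpoint. Planning for heavy loss could leave them tenfold too concentrated or worse. This is documented for only one product, so I will confirm that our medium-only samples stayed near input.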